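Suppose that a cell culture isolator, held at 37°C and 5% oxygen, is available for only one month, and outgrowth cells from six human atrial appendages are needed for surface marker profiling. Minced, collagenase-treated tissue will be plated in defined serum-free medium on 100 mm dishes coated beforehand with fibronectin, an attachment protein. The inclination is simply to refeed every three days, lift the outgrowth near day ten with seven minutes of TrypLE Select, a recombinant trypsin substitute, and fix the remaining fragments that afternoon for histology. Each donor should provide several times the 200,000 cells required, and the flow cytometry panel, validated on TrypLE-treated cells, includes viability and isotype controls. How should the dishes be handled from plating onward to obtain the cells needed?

The fragments have to stay attached, because cells can only crawl out where tissue touches the dish. Serum normally supplies attachment proteins, so leaving it out could matter on bare plastic. Here the fibronectin is already in place, and collagenase has loosened the matrix that holds the cells in. Ordinary gentle feeding should leave the pieces anchored, and three days between changes is reasonable for a sparse culture in a dish this large.

I next wonder whether 5% oxygen could starve the tissue. That corresponds to roughly 35 mmHg, which is within the range heart cells experience in the body. The centres of thicker pieces may run short, but mincing keeps diffusion distances small, and the outgrowth comes largely from the edges and spreads as a thin layer. I see little threat to the harvest there.

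The enzyme could clip surface proteins, and there is no serum to quench it. However, TrypLE is stopped adequately by dilution and washing, seven minutes is a normal exposure, and the panel was validated on cells treated with it. The viability stain will exclude damaged cells that bind antibody indiscriminately.

Fixing the fragments is the one irreversible step. Explants can keep shedding cells after a harvest, so returning them to culture could give further collections within the month. Would those be needed? If several times the requirement means even 600,000 cells, losing half during lifting and washing still leaves 300,000 per donor. Extra rounds would supply cells the profiling does not call for, with more time in culture for their markers to drift, and would use up tissue wanted for histology. A single harvest also fits easily within the isolator booking.

I am fairly confident that the simple schedule will deliver enough cells. Plate on the fibronectin, refeed every three days, lift the outgrowth near day ten with seven minutes of TrypLE Select, and fix the fragments that afternoon as planned.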